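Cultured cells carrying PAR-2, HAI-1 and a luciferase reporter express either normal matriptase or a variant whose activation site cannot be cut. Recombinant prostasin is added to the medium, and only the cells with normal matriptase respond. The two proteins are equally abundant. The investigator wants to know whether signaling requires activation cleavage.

**Does this result show that cleavage is required?**

No. Soluble prostasin can leave functional, zymogen-locked matriptase silent even while wildtype responds.

**What should the investigator do next?**

Replace the added protein with cotransfected, full-length, active, membrane-anchored prostasin, holding HAI-1 constant. Include inactive versions of each protease, and normalize to matching wells without matriptase.

**What should the investigator expect?**

The uncleavable R614Q variant should then signal about as well as wildtype, probably because the partners share a membrane. That explanation is unproven, so test other variants directly, with R614Q alongside.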